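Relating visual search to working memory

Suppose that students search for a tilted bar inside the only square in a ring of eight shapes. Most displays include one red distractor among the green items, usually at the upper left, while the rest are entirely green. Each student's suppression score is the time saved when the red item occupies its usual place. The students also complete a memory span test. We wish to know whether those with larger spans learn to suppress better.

The score also reflects distractibility, because greater capture leaves more to suppress. Measure capture as rare-location response time minus all-green response time, using rare-location trials withheld from the suppression score. Regress both suppression and span on capture, then correlate the residuals.

A few extreme students can also make suppression look reliable. Plot odd-trial against even-trial scores, flag bivariate outliers by robust distance, and recalculate reliability and the correlations without them. Report both versions. An association points specifically to learning only if it survives both checks.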